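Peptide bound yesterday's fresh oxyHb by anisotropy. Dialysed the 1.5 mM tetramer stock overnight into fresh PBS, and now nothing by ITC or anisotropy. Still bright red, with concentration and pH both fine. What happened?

I'd first suspect oxidative damage. Above about 1 mM tetramer, oxyHb left overnight without reductant can lose binding even at 4 °C, probably because autoxidation releases superoxide and peroxide that attack surface residues. Look for a 630 nm metHb band, but normal colour and spectra won't exclude side-chain damage.

The cause isn't certain, so make fresh Hb and dialyse portions at 1.5 mM with and without fresh 1 mM β-mercaptoethanol (70 µL per litre). Test both alongside undialysed Hb with the same peptide dilution. If only the unprotected dialysed portion fails, keep the reductant, using that dialysate for the peptide and blanks. Adding it to the old stock may not reverse the damage. Alternatively, especially if the peptide has a disulphide, skip reductant and promptly titrate peptide into 20 to 40 µM freshly gel-filtered Hb.

If both dialysed portions fail, dialysis may have removed something the interaction needs, such as 2,3-BPG, ATP, glutathione or metal ions. Add back a 10 kDa filtrate of undialysed Hb. If that rescues binding, try 1 to 2 mM BPG, then magnesium or low micromolar zinc. Include whatever works in both cell and syringe.

If nothing binds, try a fresh peptide aliquot in low-binding tubes. Yesterday's signal could also have been an artefact, because haem absorbs strongly and scatter can inflate anisotropy when fluorescence is weak. Check the raw intensities and an Hb-only blank, and confirm that unlabelled peptide competes.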